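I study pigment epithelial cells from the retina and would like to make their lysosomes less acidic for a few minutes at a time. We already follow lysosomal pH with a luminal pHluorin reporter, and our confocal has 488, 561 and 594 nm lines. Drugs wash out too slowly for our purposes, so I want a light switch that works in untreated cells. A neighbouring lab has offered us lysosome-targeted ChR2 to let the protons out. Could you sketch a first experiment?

Use lysosome-targeted NpHR3.0, a chloride pump, instead. ChR2 does conduct protons, but with V-ATPase running it makes lysosomes more acidic, and it raises their pH only once that pump is blocked.

Coexpress mCherry-tagged NpHR3.0 with your reporter, stimulate at 594 nm and image with dim 488 nm light. Divide background-subtracted fluorescence by its prestimulation value. Look for brightening over one to three minutes, while equally illuminated cells with only tag and reporter stay flat. These directions are known only from HEK293T cells, so confirm the rise in your epithelium first.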